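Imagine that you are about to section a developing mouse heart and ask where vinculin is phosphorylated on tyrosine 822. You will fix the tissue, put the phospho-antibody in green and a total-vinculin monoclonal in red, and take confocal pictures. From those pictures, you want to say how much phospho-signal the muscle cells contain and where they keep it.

Count only the yellow pixels, and you will report too little signal in the wrong place. Red marks adhesions here, but green is mainly dots in the cytoplasm. You may be tempted to call those dots dirt. Yet they disappear in newborn hearts whose vinculin has phenylalanine at position 822, so they depend on the very residue you are studying. Let that mutant be your judge of specificity. Stain age-matched homozygous Y822F tissue, set your cutoff from it, and measure green across the whole cell, with or without red beneath it.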